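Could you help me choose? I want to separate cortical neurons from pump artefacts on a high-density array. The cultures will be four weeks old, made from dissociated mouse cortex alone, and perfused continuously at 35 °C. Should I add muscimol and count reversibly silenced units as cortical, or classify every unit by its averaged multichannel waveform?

You would be naming a source by its drug sensitivity, which misleads when a second source responds too. S0859, for example, blocks GABA receptors as well as its intended bicarbonate transporters. In intact cortex, muscimol can cut thalamic axon firing by about 80%, making axons look local. Labs differ on this, so in an animal you would check residual firing, slow second peaks and thalamic silencing.

That mistake requires thalamic axons, however, and your cultures contain only cortex. Even an axonal spike belongs to a cortical neuron, and muscimol cannot quieten a pump. Take your first option: record a baseline, add muscimol, wash it out, and count the units that stop and recover.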